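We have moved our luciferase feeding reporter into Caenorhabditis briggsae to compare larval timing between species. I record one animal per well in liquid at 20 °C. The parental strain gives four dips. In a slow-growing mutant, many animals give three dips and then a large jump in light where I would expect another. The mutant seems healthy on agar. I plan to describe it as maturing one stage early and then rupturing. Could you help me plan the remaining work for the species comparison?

Hold that description until you have seen the heads of animals taken from those wells. In C. elegans, a jump in place of a dip can mark a molt in which the pharyngeal cuticle is not shed. If that is happening here, your mutant attempts four molts and may never rupture. The link comes from endpoint microscopy of one C. elegans double mutant, and the source of the extra light is unknown, so it needs checking in C. briggsae.

1. Classify the traces as having normal dips, a clean end to molting, a jump replacing a dip, a jump after a finished dip, or an incomplete dip. Flag incomplete dips as possibly abnormal molts.

2. Number each animal's molts in sequence. A slow mutant's third can line up with the parent's fourth.

3. Stop a run after the jumps appear and retrieve the animals, recording their wells. Take mutants with ordinary traces too. Their health on agar settles nothing, since a shedding defect can be confined to liquid culture.

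4. Inspect both head and vulva with differential interference contrast optics. Failed shedding leaves old cuticle tethered through the mouth plug and can pull part of the pharynx out. Rupture pushes tissue through the vulva. Note any late-stage embryos inside, which argue against death at the jump. Starvation can cause such retention, so it does not prove a vulval defect.

5. Tabulate completed and attempted molts separately, giving the medium and temperature. Three dips plus confirmed shedding failure amount to a four-molt program with a defective last molt.

6. For animals that did rupture, report at least three molts. In C. elegans, blocking vulva formation with cdk-1 RNAi, beside an empty-vector control, can uncover later molts. Standard C. briggsae responds poorly to RNAi by feeding, so establish an effective delivery route before trying this.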